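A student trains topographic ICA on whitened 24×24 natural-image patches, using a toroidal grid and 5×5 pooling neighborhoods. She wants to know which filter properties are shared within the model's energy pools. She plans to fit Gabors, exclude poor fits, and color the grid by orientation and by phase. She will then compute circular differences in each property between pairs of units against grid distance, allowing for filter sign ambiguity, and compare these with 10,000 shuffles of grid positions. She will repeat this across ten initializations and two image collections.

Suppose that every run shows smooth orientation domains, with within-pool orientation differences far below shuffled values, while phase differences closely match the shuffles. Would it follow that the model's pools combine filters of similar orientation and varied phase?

We have two claims here, similar orientation and varied phase, so let's see what the shuffle tells us about each. Shuffling positions keeps the learned filters and destroys only their arrangement. Within-pool orientation differences far below shuffled values therefore mean that pools gather similar orientations. An excess of horizontal and vertical filters cannot explain that, because the shuffles contain the same excess. Overlapping pools make pairs dependent, but permuting whole units on the same torus accounts for this.

We might worry that the model builds the answer in. Its objective groups units with correlated energies, but it does not specify which Gabor properties they must share, and her question concerns the model anyway. Arbitrary filter signs could make identical phases look opposite, but she allows for that. Noisy fits could also wash out phase structure, since phase trades off against envelope position. Excluding poor fits limits that risk, and well-fitted even and odd filters should remain distinguishable.

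Now consider what matching the shuffles means for phase. It says that pools are about as varied as the whole set of retained filters, however varied that happens to be. Imagine that nearly every filter is an odd-symmetric edge detector. Phase differences would be small within pools and equally small after shuffling, so we would get exactly the stated result with almost no variety. This is a realistic concern, because filters learned from natural images can favor particular symmetries, and nothing in the objective forces an even spread. New initializations and image collections could reproduce the same preference.

I would keep the design and add one check before using the word varied: she should plot a histogram of the phases already fitted, modulo 180 degrees. If they are broadly spread, I am confident the full conclusion holds for the well-fitted units. If they cluster tightly, it risks overstating the diversity, and she should say that pools share orientation with no detectable grouping by phase.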